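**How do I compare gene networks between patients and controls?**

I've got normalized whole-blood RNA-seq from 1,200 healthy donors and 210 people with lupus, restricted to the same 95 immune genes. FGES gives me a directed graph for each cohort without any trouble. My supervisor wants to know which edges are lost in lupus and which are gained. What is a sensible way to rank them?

**Best answer**

Treat lost and gained as separate jobs. Simply subtracting your graphs will exaggerate the losses, since 1,200 donors reveal faint shared edges that 210 patients cannot.

Run FGES on three collections of resamples, noting the proportion of runs in which each edge appears:

- P comes from drawing 210 patients with replacement.
- H comes from drawing 1,200 donors with replacement.
- M comes from drawing 210 donors without replacement.

**Rank lost edges by H − P and gained edges by P − M.**

Using M everywhere sounds fairer, but you can only discover a lost edge by seeing it in the donors. Throwing most of them out usually hurts more than the imbalance does. Gained edges are discovered in the patients, so thinning the donors leaves that power untouched and tends to reduce what you subtract. Expect an AUROC about as good as with P − H, or better.

The evidence on precision is mixed. If that is your priority, try both gained-edge scores on simulated cohorts resembling yours. Also expect some faint shared edges to remain on your lost list.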